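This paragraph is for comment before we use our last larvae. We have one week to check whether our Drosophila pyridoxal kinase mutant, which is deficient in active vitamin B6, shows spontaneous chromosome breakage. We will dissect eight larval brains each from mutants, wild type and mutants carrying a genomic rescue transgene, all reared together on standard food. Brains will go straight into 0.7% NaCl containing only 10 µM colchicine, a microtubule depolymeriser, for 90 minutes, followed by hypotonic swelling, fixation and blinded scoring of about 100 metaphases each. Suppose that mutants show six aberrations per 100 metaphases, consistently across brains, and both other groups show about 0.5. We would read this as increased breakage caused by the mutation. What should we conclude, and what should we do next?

Your supposed result amounts to about 48 aberrations in 800 mutant metaphases, against about four in each comparison group. Because the excess is consistent across brains, it would not be explained by sampling noise or one sick larva, so the question is whether something other than the mutation could produce it.

A second lesion on the mutant chromosome is an obvious candidate, but the genomic transgene restores the wild-type rate, which argues strongly against it. Diet could matter for a vitamin pathway, yet all three groups were reared together on standard food. Rough spreading and hopeful scoring can both produce apparent breaks, but identical handling and blinding make those poor explanations for a twelvefold difference.

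The incubation deserves more thought, because the cells remain alive for 90 minutes and a metabolic mutant might respond to something that the controls tolerate. I know that vitamin B6 deficiency can disturb sugar handling, and that high glucose can aggravate chromosome damage in deficient cells. A sugar-rich medium could therefore inflate the effect during the assay. Your brains go straight into saline with only colchicine, so that route is absent. Brief nutrient withdrawal could conceivably affect mutants differently, but this is a short, conventional preparation for larval neuroblasts, and nothing you describe suggests that it generates breaks.

Colchicine itself acts on the spindle, so its expected artefacts are condensed chromosomes and altered chromosome number, rather than broken chromatids. Differences in how many cells reach metaphase could shift the measured frequency somewhat, but you score per metaphase, and such a shift is unlikely to create a difference this large.

I would therefore conclude, with good confidence, that loss of pyridoxal kinase function increases spontaneous chromosome breakage in larval brains under your rearing conditions. The result would not establish how the breaks arise, but you are not claiming that. Use the remaining larvae for the three groups exactly as planned, and if these numbers appear, report the finding with each brain as a replicate.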